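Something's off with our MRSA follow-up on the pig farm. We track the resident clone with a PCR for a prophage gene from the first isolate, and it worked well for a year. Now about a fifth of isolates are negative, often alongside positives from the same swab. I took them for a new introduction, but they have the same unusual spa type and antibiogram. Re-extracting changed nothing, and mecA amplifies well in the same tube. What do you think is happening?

Most likely your resident clone has lost the prophage in some sublineages. S. aureus gains and loses phages readily, and the same unusual spa type and antibiogram in positives and negatives from one swab argue against a new introduction. The other possibilities are a deletion or primer-site mutation in a phage that is still present or, less likely, a close relative that never carried it.

Find the integration site in the first isolate's genome and design primers in the flanking chromosome. A short product across the empty site, with no phage junction product, confirms loss. Run both reactions on purified colonies, since positive cultures often give a faint empty-site band through spontaneous excision. If the junctions remain, try a second primer pair for your marker gene in singleplex.

If you have no genome, or the result is unclear, sequence three or four positive and negative pairs from the same swabs, plus the original isolate. Negatives that fall among the positives in a core SNP tree are your clone, whereas a distant cluster suggests a separate introduction.

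Meanwhile, record the negatives as probably resident and keep them frozen. For future tracking, use a clone-specific SNP in the core chromosome, backed by occasional spa typing, and retest earlier negatives, since you may have underestimated persistence.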